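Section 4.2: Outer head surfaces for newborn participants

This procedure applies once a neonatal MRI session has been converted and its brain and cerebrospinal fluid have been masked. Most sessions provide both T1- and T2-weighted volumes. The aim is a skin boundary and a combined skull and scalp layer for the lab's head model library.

1. Leave T2 out by default. Giving it to Betsurf can make average scalp error nearly twice as large, in preterm and term babies alike.
2. Discard cropped scans and outlines distorted by swelling or motion, because the true boundary is unavailable.
3. Threshold T1 at the maximum of w0 × w1 × (m0 − m1)², where w denotes each class's share of voxels and m its mean intensity. This typically equals T1-only Betsurf on average, with much smaller worst errors.
4. Fill along all three planes, so dark interior tissue is included. Save the one-voxel boundary, and subtract brain and fluid from the filled mask for the combined layer.
5. Run T1-only Betsurf too, and trace about three infants at each of four ages, because our default has a slim evidence base. Have others retrace two to establish human variability.
6. Chart each infant's mean, 95th percentile and maximum two-way nearest-boundary distance by age. Break near-ties using the tails, since averages hide local failures. Admit T2 only on demonstrated benefit.
7. Check circumferences against tape records to expose systematic size errors.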